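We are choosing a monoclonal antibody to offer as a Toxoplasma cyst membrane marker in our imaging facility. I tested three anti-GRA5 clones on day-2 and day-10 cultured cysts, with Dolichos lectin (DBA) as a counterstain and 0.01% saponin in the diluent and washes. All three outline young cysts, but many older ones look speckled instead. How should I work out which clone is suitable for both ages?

Most people would first raise the antibody concentration or switch to Triton X-100, assuming that older cysts are harder to penetrate. Neither restores extracted antigen. Even 0.01% saponin, left in the buffers, can remove peripheral GRA5 from mature cysts, and Triton removes it more thoroughly. You could be rejecting good antibodies.

Retest every clone at both ages. After 10 minutes in 4% paraformaldehyde and a 0.1 M glycine quench, apply 0.01% saponin for only 10 minutes. Rinse, then leave detergent out of the block, antibodies, lectin and washes.

Expect no DBA outline on day 2 with this treatment. Identify cysts using transmitted light and a bradyzoite marker. At both ages, include sister coverslips with continuous 0.01% saponin for wall access and continuous 0.2% Triton to show what extraction looks like.

Rank the clones by the fraction of pulsed cysts they outline. If a clone outlines mature cysts only after the pulse, your diluent was the likely problem. Experience across strains is limited, so have facility users repeat this check on theirs.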